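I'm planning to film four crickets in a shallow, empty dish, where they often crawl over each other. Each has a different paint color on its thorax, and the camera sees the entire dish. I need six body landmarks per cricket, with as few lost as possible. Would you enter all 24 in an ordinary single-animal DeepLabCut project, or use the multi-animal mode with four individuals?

The crawling is what matters most in your description. A program that detects parts and then has to piece individuals together can lose or misassign those parts when outlines merge, probably because several groupings look plausible.

In mice, multi-animal DeepLabCut drops points and switches identities during contact, and much more labeling makes little difference. When the mice are visibly distinct, even by small tail tags, a single-animal project with parts named for each individual can recover more correct points. Your paint could serve as those tags do, and I suspect that multi-animal mode would cost you many of the encounters. The evidence is limited, though, mostly to mice and version 2.2.3, so test it on crickets.

Start with your first option. Set `multianimal=False`, use names like `orange_head` and `white_head`, and link parts only within a cricket. Label all four, including many pileups, in rounds of about 200 frames. Train a multi-animal model on the same annotations, and compare the two on held-out crowded and uncrowded scenes. Tally misplaced points, wrong parts and wrong identities separately, as the first two may rise in single-animal mode. Keep whichever gets more of all your hand-labeled points right. If the advantage carries over, it should show mainly in the pileups.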